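The lamps in an MRI room can be dark and still add radio noise to a faint deuterium scan, probably because their power supplies stay live. Only cutting the circuit at its breaker shows what silence looks like. To a sensitive enough detector, "off" and "absent" are different conditions.

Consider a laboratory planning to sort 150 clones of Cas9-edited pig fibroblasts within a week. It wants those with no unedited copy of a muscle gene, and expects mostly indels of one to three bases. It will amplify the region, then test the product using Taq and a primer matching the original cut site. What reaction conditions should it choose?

A small mismatch is a wall switch, which may leave something running, and PCR is sensitive enough to pick up the remainder. The physics differs, but the baseline again reads high: fully edited clones could give bands and be thrown away. With no breaker to pull, the laboratory must make the reaction more selective.

At the usual 1.5 mM MgCl₂, Taq can amplify small indels. Reports conflict on whether hotter annealing prevents it, so these cells need their own check. Run wild type and known mutants, including one-base indels, through both a temperature gradient and a magnesium series from 0.75 to 1.5 mM. Space the steps closely around 0.8–1.0 mM, where mouse assays can reject indels yet detect about 1% wild type. Screen where wild type reliably appears and mutants do not.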